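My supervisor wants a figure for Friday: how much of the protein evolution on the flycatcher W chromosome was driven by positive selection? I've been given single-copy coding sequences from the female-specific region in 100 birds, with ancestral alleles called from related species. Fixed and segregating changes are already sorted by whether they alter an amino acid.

This region never crosses over, so a winning chromosome fixes its slightly harmful baggage too. Very common variants expose that baggage, and stopping at 75% would probably overstate selection's successes.

My estimate is altering fixations minus silent fixations times R, where R is altering polymorphisms/(silent polymorphisms + 1).

Which process dominates? Hitchhiking is likely if R falls clearly between rare variants (under 15%) and middling ones (15–75%), and the middling estimate is positive. Then I'll use everything segregating at 15% or more. Clonal interference would send me back to 15–75%, and background selection could leave both figures far too small.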